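Dear student,

A hasty reader of a root image would count every red cell as expressing the reporter gene. Yet mCherry intended for the endoplasmic reticulum can partly escape targeting and travel next door, so the dim cells may have made none of it.

Similarly, natural killer cells acquire the surface marker CD3 by touching activated T cells. Anyone who discards everything bearing CD3 as a T cell will throw out real killer cells. In each case the marker records a history that is mistaken for a present identity. That brings me to your plan.

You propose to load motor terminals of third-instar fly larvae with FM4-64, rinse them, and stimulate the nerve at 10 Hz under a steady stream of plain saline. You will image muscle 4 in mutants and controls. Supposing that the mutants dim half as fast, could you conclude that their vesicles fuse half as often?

You too would be reading a present state from a marker that can survive a change. Such markers make the old state seem commoner than it is. Your dye needn't change cells to mislead, since it need only stay with recycled membrane. A mutant that retrieved membrane sooner could keep more dye, and be wrongly credited with a fusion defect.

Findings in cultured neurons vary between laboratories, and in larvae this is only my suspicion. Still, destaining measures exocytosis only when dye leaves before retrieval, and rinsing cannot assure that. Perfuse both genotypes with the scavenger Advasep-7, starting at 1 mM, throughout stimulation. Then repeat with FM2-10, a dye that lets go sooner. Attribute a surviving difference to fusion only if FM2-10 is no faster in either genotype.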